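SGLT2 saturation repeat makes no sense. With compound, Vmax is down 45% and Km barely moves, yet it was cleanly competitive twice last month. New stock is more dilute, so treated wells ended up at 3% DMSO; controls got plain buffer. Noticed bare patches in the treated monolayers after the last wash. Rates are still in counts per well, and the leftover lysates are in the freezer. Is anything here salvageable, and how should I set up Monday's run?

The likeliest explanation is that 3% DMSO cost you cells. Fewer cells per well lowers Vmax without moving Km, so this run doesn't overturn last month's results. DMSO may also have impaired uptake in the survivors. However, cell loss alone wouldn't erase a competitive Km shift, so suspect the new stock too: it may be weaker than labeled or precipitating.

Run a BCA on the lysates, with standards in the same lysis buffer, and recalculate as pmol/mg/min. If treated wells have roughly 45% less protein and Vmax recovers, detachment explains the drop. That salvages a diagnosis, but without matched vehicle I wouldn't report a Ki or mechanism.

For Monday:

1. Make fresh concentrated stock from solid, ideally at 1,000 times the top dose, and check for cloudiness after dilution into buffer.
2. Match DMSO in every well, aiming for 0.1% and staying at or below 0.5%.
3. Use just confluent monolayers on poly-D-lysine, add washes gently down the wall, and inspect before and after washing.
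4. Run about eight substrate concentrations from 0.2 to 10 times Km in triplicate, with vehicle and compound at roughly one and three times Ki. Keep last month's timings, within the linear uptake range.
5. Measure background at each substrate concentration using sodium-free buffer or excess phlorizin, and normalize each well to protein.
6. Add a small comparison at substrate near Km: plain buffer, 3% DMSO alone, and the suspect and fresh stocks at equal dose, both at 3% DMSO.

If DMSO alone reproduces the patches and lower counts, you have the culprit. If the suspect stock inhibits less than the fresh one, discard it. Should Vmax still fall with intact monolayers and low DMSO, check viability and compare preincubation with simultaneous addition, since a slowly dissociating competitive inhibitor can look noncompetitive in a short assay.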